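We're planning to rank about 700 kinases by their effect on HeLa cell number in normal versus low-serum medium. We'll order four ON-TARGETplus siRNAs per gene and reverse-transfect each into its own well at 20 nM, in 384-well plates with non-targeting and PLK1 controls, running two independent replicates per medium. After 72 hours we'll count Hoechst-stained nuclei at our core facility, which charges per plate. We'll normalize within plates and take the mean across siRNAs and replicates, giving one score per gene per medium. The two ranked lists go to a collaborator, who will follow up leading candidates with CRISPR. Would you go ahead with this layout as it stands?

Let's start with the size of the job. With 700 genes and four siRNAs each, we need 2,800 wells, or nine plates at about 320 sample wells per plate. Two media and two replicates bring us to 36 plates. PLK1 and non-targeting controls will show whether transfection works in each medium, and within-plate normalization handles plate-to-plate shifts. Slower growth in low serum may compress the effects, but we are ranking within each medium, so that is tolerable.

Now we should ask what the separate wells buy us. Their usual value is that we can see whether independent sequences agree, and so distinguish a real hit from one toxic off-target siRNA. But we are going to average them and hand over a single score. One siRNA that removes 80% of the cells alongside three inert ones will score the same as four that each remove 20%. We would be paying for sequence-level evidence and then discarding it, while the test of specificity comes later anyway, from our collaborator's CRISPR work.

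If we instead pool the four at 20 nM total, we get one score per gene from 700 wells. That is three plates per set and 12 altogether, with room for plenty of controls and unused edge wells. Could pooling weaken knockdown? Each siRNA falls to 5 nM, which is generally ample for an effective duplex in HeLa, and weak sequences no longer drag down an average. Could one bad sequence still produce a false hit? Yes, but it could distort our mean too, and the lower dose tends to reduce its off-target activity. CRISPR should remove those that remain.

As it stands, the main risk is paying for about three times as many plates with little gain in the lists we actually deliver, although results differ between labs on whether pools score genes as reproducibly as the mean of four separate siRNAs. We should pool the four siRNAs per gene and keep the controls, media and replicates as planned.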